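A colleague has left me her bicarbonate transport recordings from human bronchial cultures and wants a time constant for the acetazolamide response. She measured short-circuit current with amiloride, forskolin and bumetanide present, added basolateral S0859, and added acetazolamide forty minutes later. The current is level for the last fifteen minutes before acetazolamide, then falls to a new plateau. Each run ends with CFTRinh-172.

The key step is to check what else is changing inside my fitting window. Here the window opens at acetazolamide, forty minutes after S0859 and following a long, level baseline.

I would worry if she wanted the kinetics of S0859 itself. Just after addition, it can cause a passing rise, apparently through calcium-activated chloride channels, that masks the start of inhibition. That would need excluding, suppressing or subtracting. Any such rise in these recordings was over well before the response I am fitting, so I can proceed normally.

I will put time zero at acetazolamide, skip the mixing period and fit I(t) = I∞ + A·exp(−t/τ), stopping before CFTRinh-172. Here I∞ is the new plateau and A is the amplitude of the fall. Then I will look over the residuals and make sure a later start gives a similar answer.

She will get an apparent τ, which includes drug entry, for acetazolamide in the presence of bumetanide and S0859. No extra recordings are needed.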